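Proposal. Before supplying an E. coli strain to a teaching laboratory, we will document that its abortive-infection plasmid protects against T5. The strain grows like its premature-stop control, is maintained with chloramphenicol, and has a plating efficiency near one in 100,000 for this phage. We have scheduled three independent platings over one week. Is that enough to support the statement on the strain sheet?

Review. Poor host growth might mimic protection, but the strain keeps pace with its control. The subtler issue is that plaque formation is an all-or-none score, and such scores can stay high while the process beneath them weakens. Phage with reduced yields probably still form plaques, which is why weak or negative pairs, and rankings of homologs, need multiplication measured in liquid.

That bias misleads when inhibited phage go on making plaques. Here nearly all fail to, and so large a reduction already demonstrates protection, which is your only claim.

Keep the one-week schedule. Plate the same dilution series on both lawns each time, divide the defended titer by the control titer, and put the mean log reduction and its uncertainty on the sheet.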